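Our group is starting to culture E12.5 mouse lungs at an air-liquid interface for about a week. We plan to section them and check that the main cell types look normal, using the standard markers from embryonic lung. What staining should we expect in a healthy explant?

Expect ACTA2, TAGLN, EMCN and POSTN to look broadly as they do in vivo, but don't rely on WT1, ALDH1A2 or KDR. Culture alone can disturb those three, so a healthy explant may lack a stained mesothelial layer on every surface.

The evidence is limited, so check by staining end-of-culture controls beside uncultured E14.5 lung, and keep only markers that consistently label the right structures in your explants. Unless WT1 or ALDH1A2 passes, record mesothelium as not assessable, skip coverage measurements, and don't count the missing outline as a defect.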